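At 10 µM, the calcium chelator BAPTA-AM can leave cells full of damaged mitochondria. This looks like a specific need for calcium in mitochondrial disposal, but that dose also stalls the cell's general degradation machinery. Halving it can preserve general turnover, leaving a smaller, more interpretable effect.

Capsaicin, used to disable sensory nerves around blood vessels, also suppresses nitric oxide production in the vessel lining. Dilation lost for either reason is attributed to the nerves. In both cases, a routine treatment disturbs a second contributor to the measurement and inflates the importance of the first.

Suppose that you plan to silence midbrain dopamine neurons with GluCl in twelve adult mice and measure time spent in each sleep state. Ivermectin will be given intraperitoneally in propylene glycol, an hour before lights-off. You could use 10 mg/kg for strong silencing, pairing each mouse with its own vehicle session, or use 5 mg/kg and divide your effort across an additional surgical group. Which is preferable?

Pairing removes differences between mice, but keeps every action of the drug in the result. Silencing is the intended action here, and ivermectin's own influence on sleep corresponds to the stalled degradation or missing nitric oxide. At 10 mg/kg it can increase wakefulness and reduce NREM and REM sleep, making neurons appear sleep-promoting or concealing a role in waking.

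Choose the second design. As with the chelator, halving the dose helps, but the window appears narrow, since 2.5 mg/kg leaves sleep unaltered even with both subunits. The evidence is limited, so validate locally.

1. Give the additional group only the β subunit, which forms no working channel.
2. Record their baseline for 24 hours, then at least 48 hours after 5 mg/kg. Reject the dose if any state shifts.
3. Confirm silencing in two-subunit mice by electrophysiology.
4. Give both groups vehicle, then ivermectin at the same circadian time, recording for four days.
5. Subtract the controls' drug response from that of the two-subunit mice.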